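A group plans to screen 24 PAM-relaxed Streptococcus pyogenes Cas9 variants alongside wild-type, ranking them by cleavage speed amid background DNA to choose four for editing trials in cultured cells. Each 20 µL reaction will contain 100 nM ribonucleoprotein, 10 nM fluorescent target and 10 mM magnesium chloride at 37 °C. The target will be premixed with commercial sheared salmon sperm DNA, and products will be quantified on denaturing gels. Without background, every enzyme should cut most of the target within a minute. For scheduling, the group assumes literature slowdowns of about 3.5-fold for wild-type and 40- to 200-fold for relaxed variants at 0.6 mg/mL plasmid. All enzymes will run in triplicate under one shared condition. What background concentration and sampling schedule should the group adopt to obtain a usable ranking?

The tempting choice is 0.6 mg/mL with sampling scaled to the plasmid slowdowns. For an illustrative background-free half-time of 20 seconds, wild-type would take 20 × 3.5 = 70 seconds, and the variants 20 × 40 = 800 to 20 × 200 = 4,000 seconds.

Those factors, however, describe intact duplex DNA with only a few kilobases of distinct sequence. Salmon DNA has somewhat lower GC content, but that changes PAM density only modestly. Its greater sequence diversity offers more kinds of partial guide match, although each is rare. Magnesium depletion is unlikely at 10 mM, and denaturing gels remove any dependence on product release.

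The difference I cannot dismiss is strandedness. Commercial sheared salmon sperm DNA is often sold as a hybridisation blocker and may be substantially single-stranded. Single strands can pair with the guide without a PAM, so they could inhibit far more strongly than plasmid, including for wild-type. You could then get uniformly uncut lanes, or rank resistance to a competitor scarce in cells. Longer incubation would not fix the latter, and tenfold enzyme excess over target offers little protection against so much background.

I would therefore set the concentration with one small pilot, using a double-stranded grade, never boiled, from the same lot as the screen. Test wild-type, a mildly relaxed variant and a strongly relaxed one at 0, 0.006, 0.02, 0.06, 0.2 and 0.6 mg/mL, sampling at 1, 10 and 60 minutes. Adopt the highest concentration at which the slowest enzyme is half finished by roughly 10 to 20 minutes. Then run the triplicates, quenching at 0, 0.25, 1, 3, 10, 30 and 90 minutes, and rank by fitted rate.

I expect the working concentration to fall below 0.6 mg/mL, with only moderate confidence, but the calibrated schedule should very probably separate fast variants from slow ones.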